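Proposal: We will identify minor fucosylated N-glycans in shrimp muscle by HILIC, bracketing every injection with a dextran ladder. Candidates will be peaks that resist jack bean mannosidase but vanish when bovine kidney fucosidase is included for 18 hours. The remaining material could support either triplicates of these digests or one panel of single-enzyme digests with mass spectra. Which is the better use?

Review: Retention drift is the usual worry with small peaks, but your ladders cover that.

My concern is that every assignment rests on one preparation. Products sold under one name differ in unspecified ways, and repeats from one vial faithfully reproduce its peculiarities. Some preparations of the protein alpha-1-antitrypsin make blood cells release an anti-inflammatory activity while others barely do, probably because purification leaves one thiol in different states.

Your hidden variable would be a second enzyme. If it removed the terminal GlcNAc that blocks mannosidase, all three replicates would agree on too much fucosylation.

Take the second option. Kidney fucosidase can include up to about 0.2% β-N-acetylglucosaminidase, which probably suffices to erase minor fucose-free glycans in an overnight combined digest. To learn whether that applies in shrimp, put glucosaminidase alone in the panel and see which candidates move. Then require a composition containing fucose, at 146.06 Da, before counting any of them.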